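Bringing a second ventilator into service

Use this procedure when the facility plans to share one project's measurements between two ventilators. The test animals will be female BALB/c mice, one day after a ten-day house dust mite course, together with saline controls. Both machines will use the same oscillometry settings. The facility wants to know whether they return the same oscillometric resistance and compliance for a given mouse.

Oscillometry can mislead when the goal is to detect lost compliance in these mice. It reads near normal, and partial pressure–volume loops change little, while full-range loops from degassed lungs fall by around a third. Here the goal is agreement between instruments. A full-range loop measures a different quantity and cannot answer that question, so the ordinary routine is correct.

1. Calibrate both ventilators with the cannula to be used, so that tubing differences are not attributed to the lungs.
2. Measure each anesthetized mouse on both machines, because pairing removes variation between animals.
3. Alternate which machine goes first, so that time under anesthesia favors neither.
4. Match the end-expiratory pressure and repeat the same deep inflations after each connection, because compliance depends on volume and inflation history.
5. Plot each paired difference against the pair's mean to show bias and scatter. Similar compliance in exposed and saline mice is expected and does not indicate a fault.
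6. Approve the second ventilator for oscillometry when the paired differences meet the facility's usual acceptance limits.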